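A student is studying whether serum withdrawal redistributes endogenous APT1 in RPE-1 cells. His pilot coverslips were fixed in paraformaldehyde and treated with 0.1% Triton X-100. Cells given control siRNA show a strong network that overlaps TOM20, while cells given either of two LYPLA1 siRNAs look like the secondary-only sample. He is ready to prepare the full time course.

**1. When does APT1 staining call for a different preparation?**

It does when the protein is present but routine staining finds nothing specific, most likely because the epitope is hidden. Substituting antigen retrieval for permeabilization can then expose a largely mitochondrial pool. Fixed cells spend 30 minutes in Tris-EDTA containing 5% SDS, pH 9.0, and are then heated to 95°C for 5 minutes.

**2. Does this student need that treatment?**

He does not. Two separate siRNAs remove his strong signal, so ordinary permeabilization already detects endogenous APT1. The lack of a Golgi or plasma membrane pattern is no warning sign, as that appearance is associated with fluorescent protein fusions and seems to be caused by the tag.

**3. How should he run the time course?**

He should use his pilot protocol at every time point, hold the microscope settings constant, and measure overlap with TOM20 against serum-fed controls. Because findings on APT1 differ among laboratories, he should verify specificity with a knockdown coverslip in every staining batch.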